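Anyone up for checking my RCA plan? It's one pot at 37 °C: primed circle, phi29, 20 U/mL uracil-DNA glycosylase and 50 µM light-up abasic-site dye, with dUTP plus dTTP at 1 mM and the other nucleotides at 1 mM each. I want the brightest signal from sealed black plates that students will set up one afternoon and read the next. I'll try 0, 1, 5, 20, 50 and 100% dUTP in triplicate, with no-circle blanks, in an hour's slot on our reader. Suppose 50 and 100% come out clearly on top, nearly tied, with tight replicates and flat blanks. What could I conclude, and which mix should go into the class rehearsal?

An hour on the reader registers how much fluorescence each mix develops in that hour. The class needs the mix that is brightest after roughly a day. Signal depends on phi29 incorporating uracil, the glycosylase removing it, and dye lighting up at the resulting sites. Carrying the early ranking over to the class assumes that the same step limits brightness at both times.

Tight replicates would exclude pipetting noise, and flat blanks would show that the early signal requires the circle. Neither establishes that the ranking lasts.

Early on, while product is scarce, more dUTP should give more abasic sites per length of DNA, favoring the high fractions. Overnight, synthesis can consume much more of the nucleotide pool, but there is still only 50 µM dye. The 5% mix contains 50 µM dUTP and the 20% mix contains 200 µM, so converting just a quarter of the latter would provide one site per dye molecule. A mix that trails at one hour could therefore catch up. It might even win, because densely abasic DNA is prone to strand breakage during long incubation and lacks the neighboring bases that can help such dyes fluoresce. That reversal is a risk, and its likelihood depends on the dye.

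The near tie does not settle the matter. It could reflect dye saturation, a glycosylase working at capacity, or slower synthesis offsetting greater uracil content at 100%. Those explanations predict different overnight outcomes. The supported conclusion is only that 50 and 100% give the most signal within an hour.

No mix should be chosen from that reading alone. Keep the full plate sealed and dark at 37 °C, as the students will, and take one brief reading the next afternoon, including the blanks, since background also has longer to develop. If only one reader slot is available, set the plate up the day before it. Take into the rehearsal whichever mix gives the highest signal above its blank at that next-day reading.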